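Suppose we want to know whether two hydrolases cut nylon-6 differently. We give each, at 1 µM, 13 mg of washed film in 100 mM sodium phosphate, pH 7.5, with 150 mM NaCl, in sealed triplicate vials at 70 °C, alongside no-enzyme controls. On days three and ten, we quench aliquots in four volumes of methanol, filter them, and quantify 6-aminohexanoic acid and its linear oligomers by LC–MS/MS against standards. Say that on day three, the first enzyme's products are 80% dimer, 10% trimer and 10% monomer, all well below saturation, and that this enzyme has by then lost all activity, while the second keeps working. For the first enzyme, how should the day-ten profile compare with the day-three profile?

Let's start with what is in the first enzyme's vial on day three. We have film, inactive protein and a pool of dissolved products. For the profile to move over the next week, something has to add to that pool, remove from it or convert one member into another. The second enzyme is in separate vials, so its continued activity has no bearing here.

We might worry that a week at 70 °C lets the chemistry continue unaided, with trimer and dimer hydrolyzing toward monomer. To see a clear change, we would need at least several percent of those bonds to break, which means a half-life of a few months or less. But these are unactivated secondary amides near neutral pH, with half-lives of roughly years or longer even at this temperature. We would expect around a percent of cleavage at most, and phosphate is unlikely to close that gap.

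Could the products cyclize instead? Ordinary short peptides can degrade through favorable six-membered rings, but here the terminal amine would have to close a seven-membered ring to give caprolactam. That amine is mostly protonated, and the reaction needs much higher temperatures to matter in water.

We should also consider the film leaching residual oligomers. Washing removes much of that material, and what remains is largely cyclic, with no active enzyme left to open it into the linear products we measure. Any linear background will show in the no-enzyme controls. Meanwhile, the sealed vials limit evaporation, and the products are too dilute to precipitate.

So we should expect day ten to look like day three within analytical error: about 80% dimer, 10% trimer and 10% monomer, at essentially the same absolute concentrations. The profile records what the first enzyme had made by the time it stopped.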